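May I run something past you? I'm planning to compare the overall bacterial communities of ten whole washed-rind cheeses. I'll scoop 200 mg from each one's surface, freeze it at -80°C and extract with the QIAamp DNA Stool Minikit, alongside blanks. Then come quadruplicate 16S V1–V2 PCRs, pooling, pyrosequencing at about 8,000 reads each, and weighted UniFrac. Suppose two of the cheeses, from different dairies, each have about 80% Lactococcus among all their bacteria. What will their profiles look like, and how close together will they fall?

Your 80% describes the whole cheese, so we need to ask whether a surface scoop contains the same bacteria. Lactococcus is a starter that grows throughout the curd and dominates the interior. The washed surface is aerobic, salty and progressively less acidic, and it develops a separate, much denser community.

As a rough illustration, a kilogram of interior at a billion cells per gram holds a trillion bacteria, nearly all starter. Ten grams of smear at 25 billion per gram adds a quarter of a trillion. That cheese is about 80% Lactococcus overall, yet a 200 mg scoop that is half smear and half underlying paste contains 2.5 billion rind bacteria and only 100 million lactococci, or about 4%. Your 8,000 reads and pooled PCRs would describe that scoop well, but could not recover the whole-cheese proportions.

Extraction could add some distortion, since the kit has no bead beating and may favour Gram-negative cells over tough coryneforms and staphylococci. That could reorder the rind taxa, but restoring 80% in this example would take a hundredfold bias towards Lactococcus, which is itself Gram-positive.

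I would therefore expect both profiles to be dominated by rind organisms such as Corynebacterium, Brevibacterium, Staphylococcus, Halomonas or Psychrobacter, with Lactococcus a minority that varies with scoop depth. Their weighted UniFrac distance will reflect each dairy's brine, ripening cultures and cellar. They could fall well apart, especially if one rind favours Actinobacteria and the other Proteobacteria, and any closeness would indicate similar rinds. To compare whole cheeses, homogenise a wedge containing rind and interior in their natural proportions, then extract 200 mg of that, preferably with bead beating. Sampled that way, these two should both be dominated by Lactococcus and fall close together.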